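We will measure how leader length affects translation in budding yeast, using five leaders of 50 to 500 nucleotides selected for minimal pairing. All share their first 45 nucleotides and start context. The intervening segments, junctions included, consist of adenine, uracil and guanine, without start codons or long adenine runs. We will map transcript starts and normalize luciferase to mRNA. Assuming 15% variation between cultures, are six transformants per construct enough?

The replication needed depends on what the slope represents, and here each step in length adds more optimized material. Whatever an optimizer happens to favor can accumulate and be mistaken for an effect of size. In unpaired yeast leaders, the concern is cytosine-rich repressive motifs, which probably exaggerate the cost of length. No number of replicates would remove that bias.

For those motifs to accumulate, however, the added sequence must contain cytosine, and these segments have none. Anything in the shared ends is present equally in every construct, and the cap end never changes.

This is therefore an ordinary question of precision. Six cultures give a standard error of about 6% per mean, ample for a decline of around twofold. Proceed with the leaders as designed and six transformants each.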